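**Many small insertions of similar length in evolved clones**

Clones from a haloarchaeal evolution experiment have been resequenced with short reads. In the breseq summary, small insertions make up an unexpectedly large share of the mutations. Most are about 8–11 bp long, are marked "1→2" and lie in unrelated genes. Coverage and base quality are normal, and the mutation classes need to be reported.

**Likely cause:** Insertion sequences duplicate their targets, and breseq may list only the duplication, omitting the kilobase-scale element between the copies. Literal counting then inflates small indels.

**Action:** Score each call as one probable element insertion. Check whether clipped reads from the two flanks enter opposite element ends, or run flanking PCR beside the ancestor with extension for several kilobases. Expect an increase of roughly 0.5–2 kb. Length alone is not proof, so mark unchecked calls as inferred, and restore the indel label where reads span both adjacent copies and both flanks.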